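Dear Tomas,

Any step that keeps one portion of a sample can change its composition if the ingredients differ in where they go.

When tea is extracted with citrate-buffered acetonitrile to test for tropane alkaloids, adding water weakens their signal. They are charged at that acidity and probably leave with the discarded water, making the tea seem cleaner than it is.

When mouse neutrophils are purified by removing other blood cells, yields suffer if many have platelets attached. Those clusters probably go out with the waste. In both cases, a low number may reflect where the target went during preparation.

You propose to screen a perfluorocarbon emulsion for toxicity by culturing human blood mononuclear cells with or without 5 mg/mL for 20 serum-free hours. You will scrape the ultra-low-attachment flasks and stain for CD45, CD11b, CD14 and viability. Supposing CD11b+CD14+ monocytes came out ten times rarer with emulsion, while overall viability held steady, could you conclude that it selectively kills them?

Your comparison assumes that both flasks give up their contents equally, yet a treatment that alters attachment also alters what gets sampled. The used flask corresponds to the water layer and the purification waste. Labeled monocytes may be alive on its surface, and you would call them dead. They may also reach your tube with CD14 internalized. Neither account is established.

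You could not claim killing. An 8- to 17-fold fall can accompany this labeling despite scraping and steady viability, so tentatively size your samples for 5–12% of the unlabeled frequency. Then examine monocyte recovery in its own right. Compare absolute yields, inspect the flasks, stain a cold EDTA rinse, and add CD64 with HLA-DR. Monocytes on the plastic would indicate adherence, while preserved numbers with dim CD14 would indicate marker loss.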